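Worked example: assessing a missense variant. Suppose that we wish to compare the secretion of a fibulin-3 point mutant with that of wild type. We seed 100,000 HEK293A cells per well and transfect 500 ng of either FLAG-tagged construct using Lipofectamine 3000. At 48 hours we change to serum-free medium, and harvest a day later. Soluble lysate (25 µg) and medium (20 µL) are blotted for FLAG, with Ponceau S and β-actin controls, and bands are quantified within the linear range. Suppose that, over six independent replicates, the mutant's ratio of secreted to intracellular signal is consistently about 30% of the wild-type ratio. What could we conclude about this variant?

Let's start with what the blot sees, which is FLAG-tagged protein in two places. The medium band reflects a day's accumulation outside the cells, and the lysate band reflects the soluble pool inside at harvest. If the mutant were handled normally, we would expect it to divide between these pools as wild type does, giving a relative ratio near 100%.

Could poorer transfection or expression give us 30%? If we halve the number of expressing cells, we halve both bands, and the ratio stays put. For expression to matter, secretion efficiency would have to fall about threefold as expression fell. Overexpression usually pushes the other way, because a crowded secretory pathway retains more protein. With matched constructs, linear-range bands and six consistent replicates, this is a poor explanation.

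Could we be missing protein somewhere? Insoluble mutant inside the cells would escape our soluble lysate, but counting it would lower the ratio further. Alternatively, the mutant might be secreted normally and then degraded or trapped in matrix. We would need to lose roughly 70% of it relative to wild type, through a mutant-specific process, in serum-free culture. That is possible, but for a disulfide-rich protein like fibulin-3, slower folding and retention in the endoplasmic reticulum is much likelier. Leakage from dying mutant cells would add signal to the medium and tend to hide a defect.

So we can conclude that the variant has a reproducible secretion defect in HEK293A cells, with a secretion propensity about 30% of wild type, or roughly threefold lower. That is consistent with misfolding and intracellular retention. We should report the two bands alongside their ratio, since it does not mean that absolute output fell by 70%, and treat the result as functional evidence that does not by itself establish pathogenicity.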